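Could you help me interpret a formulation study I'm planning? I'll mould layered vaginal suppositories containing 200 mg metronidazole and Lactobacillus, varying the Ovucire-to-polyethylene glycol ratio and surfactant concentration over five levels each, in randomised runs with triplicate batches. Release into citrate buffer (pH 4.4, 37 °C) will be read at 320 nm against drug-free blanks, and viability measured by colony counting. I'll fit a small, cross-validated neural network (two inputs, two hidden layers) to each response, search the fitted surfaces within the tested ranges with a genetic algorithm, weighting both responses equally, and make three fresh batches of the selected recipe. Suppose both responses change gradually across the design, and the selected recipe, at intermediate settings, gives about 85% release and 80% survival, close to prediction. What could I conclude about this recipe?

With only two inputs and responses that change gradually, your search problem is an easy one. A genetic algorithm can stop early or settle on a local peak, but for that to alter your choice materially, the fitted surface would need separate peaks or a narrow ridge that the search could miss. Gradual trends across five levels of each factor give little room for either. Another algorithm, or simply evaluating a fine grid, should land in much the same region, and if the top is flat, slightly different settings will perform about equally well. The fresh batches also establish how this recipe performs, however it was found.

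You could conclude that it gives about 85% metronidazole release in pH 4.4 citrate buffer at 37 °C and about 80% Lactobacillus survival under your test conditions, and that the model predicts well at that point. It is at or near the best equally weighted compromise within the base ratios and surfactant concentrations you tested, and a sound formulation to take forward.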